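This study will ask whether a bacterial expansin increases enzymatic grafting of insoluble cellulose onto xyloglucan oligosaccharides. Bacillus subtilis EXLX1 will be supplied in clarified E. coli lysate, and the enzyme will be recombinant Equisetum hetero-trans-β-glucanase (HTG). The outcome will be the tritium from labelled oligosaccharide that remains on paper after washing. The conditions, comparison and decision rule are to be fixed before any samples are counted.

The size of expansin's effect on HTG depends on pH. It is greatest at 4.5, intermediate at 6–6.8, and slight or absent at 5.5, although HTG itself works best there. This dip is unexplained. Because a measurement at 5.5 could classify active expansin as inactive, the primary comparison will be made at pH 4.5.

The reference condition will be matched empty-vector lysate. Buffer alone would attribute any effect of lysate or glycerol to expansin. All reactions will contain bovine serum albumin (BSA) to control for general protein effects. Conditions will be run in triplicate, including inactive-HTG blanks. Expansin without HTG will also be included and should give only background.

The data will be obtained as follows.

1. The succinate will be adjusted beforehand until a scaled-up mock of the complete mixture reads pH 4.5, since the phosphate in the sample shifts the pH.
2. Portions of alkali-treated, washed filter paper weighing 20 mg will receive 20 µl of phosphate-buffered saline containing 400–800 ng of expansin or the matched control.
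3. Each will then receive 10 µl containing HTG, 1 kBq of tritiated xyloglucan oligosaccharide, 0.45 M sodium succinate and 0.1% BSA.
4. Sealed reactions will be incubated for 24 hours at 22°C, within HTG's linear range, and stopped with 30% formic acid.
5. The paper will be washed in 6 M NaOH for 12 hours at 20°C and for one hour at 100°C, using resistant vessels and face protection. It will be rinsed overnight in running water and scintillation-counted.

The reported quantity will be R = (mean expansin counts − blank) / (mean control counts − blank).

Equal stimulation by the control lysate will prompt purification of the expansin, and a complete lack of stimulation will prompt activity checks on both proteins. We will conclude that expansin stimulates grafting when R at pH 4.5 is reproducibly greater than 1.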